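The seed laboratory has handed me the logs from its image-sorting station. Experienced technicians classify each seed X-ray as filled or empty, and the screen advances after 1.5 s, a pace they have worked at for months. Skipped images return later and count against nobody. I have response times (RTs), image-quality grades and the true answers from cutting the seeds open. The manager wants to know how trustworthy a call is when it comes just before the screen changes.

Each call comes from gathering evidence until it seems sufficient. With a familiar pace, "sufficient" can shrink as time passes, even though skipping is free. So I expect few skips and accuracy fading toward a coin toss at 1.5 s, on clear images too. Assuming a constant standard would flatter those calls.

The support comes from motion judgments, though, and labs disagree, so I must test it on seeds.

I'll count skips by technician and grade. If they're common, or calls naturally finish long before the screen changes, I won't assume chance.

Next I'll fit individual calls with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), holding b1 ≥ 0 and picking a from a grid by squared error. I want the value at 1.5 s with its group confidence interval, since a final bin blends in better, earlier calls.

I'll also check for a smooth RT tail and see whether simulated constant-standard data falsely reach chance. Only a steep fall, a near-chance endpoint and scarce skips together would persuade me.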